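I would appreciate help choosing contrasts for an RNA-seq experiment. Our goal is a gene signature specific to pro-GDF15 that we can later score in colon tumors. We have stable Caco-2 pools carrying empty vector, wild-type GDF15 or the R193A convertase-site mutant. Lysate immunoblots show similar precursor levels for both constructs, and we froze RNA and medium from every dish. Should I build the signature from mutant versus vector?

Thaw the medium before sequencing. Although R193A blocks processing in SW480, Caco-2 still makes mature-sized protein from it, so your signature could include responses to that product. Lysates conceal this because even wild type appears there as precursor.

Blot reduced medium from all three pools beside SW480 controls, and compare mature/(mature + precursor) between constructs within each line. Check the full precursor for arginine pairs separated by two residues. The motif at 209–212 is an unproven suspect. Unless mature protein is negligible, collect new RNA using a validated host or a double mutant shown to be secreted intact.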